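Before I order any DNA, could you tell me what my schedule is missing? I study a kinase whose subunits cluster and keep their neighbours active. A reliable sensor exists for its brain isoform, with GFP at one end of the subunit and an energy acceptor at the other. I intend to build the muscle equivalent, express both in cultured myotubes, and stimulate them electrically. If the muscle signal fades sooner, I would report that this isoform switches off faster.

Add a size check before imaging. In cleared HEK293 lysate, the CaMKII sensor Green Camuiβ gives a large fraction of undersized species, although its α counterpart runs at full size. Your kinase might behave differently, but a sensor that lost its neighbours could fade early and mislead you.

Express your new sensor and a GFP-only version of the muscle isoform separately in myotubes. Lyse and spin the cells, then run the supernatants on a size-exclusion column, following GFP fluorescence. Include a known full complex as a marker, since anything smaller elutes after it. Also run supernatants and pellets on a denaturing gel and probe for GFP.

Start with the gel, and if it shows fragments, address the cleavage and repeat. If most protein pellets, or both constructs elute late, change the extraction and follow untagged kinase with an antibody. If only the sensor is late and it is full length, try other linkers or tag positions and retest. Once both are intact and full size, calibrate against inactive mutants and start stimulating.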